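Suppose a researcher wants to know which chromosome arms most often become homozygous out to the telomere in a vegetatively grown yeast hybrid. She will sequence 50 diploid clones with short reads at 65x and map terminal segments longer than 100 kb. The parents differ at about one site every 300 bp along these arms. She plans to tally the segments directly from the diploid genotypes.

Question 1. When do homozygous tracts from diploid reads need independent support?

Answer. They need it when they rest on fewer than ten SNPs, especially two or three. Even at good depth, such tracts sometimes include calls at odds with the line's spores.

Question 2. How many SNPs will support her segments?

Answer. Dividing 100,000 by 300 gives over 300 for even the smallest, comfortably within the range where diploids and spores agree.

Question 3. Should she change her plan?

Answer. No. She should accept the diploid calls and tally them by arm.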